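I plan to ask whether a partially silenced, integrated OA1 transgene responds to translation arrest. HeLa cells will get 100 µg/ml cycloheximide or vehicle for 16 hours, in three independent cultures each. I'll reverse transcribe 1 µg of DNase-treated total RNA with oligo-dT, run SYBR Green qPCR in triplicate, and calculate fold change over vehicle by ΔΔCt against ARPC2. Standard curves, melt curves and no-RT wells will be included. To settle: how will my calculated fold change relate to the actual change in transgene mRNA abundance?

The ΔΔCt method was built for comparing cells whose general RNA metabolism is similar, so that a housekeeping transcript can stand for the amount of material. With matched efficiencies, the calculated fold change equals the transgene fold change divided by the ARPC2 fold change. The question is whether that denominator stays at one.

Cells given 100 µg/ml cycloheximide for 16 hours offer little assurance of this. Stalling ribosomes slows the decay of many mRNAs, while loss of short-lived proteins alters transcription and curtails ribosome production. ARPC2 is exposed to all of these effects. A long-lived message should move less than an unstable one, but 16 hours is enough for a rough 1.5- to twofold shift to be plausible. That would leave a thirtyfold induction obvious while erasing a twofold one. Standard curves, melt curves and no-RT wells would all look normal.

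Loading 1 µg of RNA does not supply an independent per-cell reference. Most of that mass is ribosomal, and both RNA per cell and its polyadenylated share can change during arrest. Stable raw ARPC2 Ct values would therefore support constancy per microgram only. Other housekeeping mRNAs could drift together and give false reassurance.

The calculated value will thus measure transgene mRNA relative to ARPC2, and cannot be assumed to equal its actual change. The likelier bias is an underestimate per microgram of RNA, because stabilised ARPC2 accumulates relative to ribosomal RNA. For example, a true sixfold rise with a twofold ARPC2 rise would read as threefold. The size and direction need measuring, by adding a polyadenylated external RNA in proportion to cell number at lysis and normalising both transcripts to it. Comparing raw ARPC2 Ct values at equal input provides a useful first check.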